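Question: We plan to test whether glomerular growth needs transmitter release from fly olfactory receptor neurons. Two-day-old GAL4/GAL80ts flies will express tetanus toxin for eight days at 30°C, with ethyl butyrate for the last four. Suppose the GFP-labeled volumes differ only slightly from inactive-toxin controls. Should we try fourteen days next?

Best answer: You would be prolonging an already strong treatment of the cells that supply your readout. Wear accumulates, and can pass for the action you wanted. Drugs that bind the energy sensor AMPK show this: at high doses some also impair mitochondria, which activates the same sensor and exaggerates the direct effect.

Here, injured axons would probably lose labeled volume, so a clearer difference at fourteen days could falsely suggest that growth needs release.

Go milder, ideally from the outset. Tetanus toxin itself can damage these axons, more so with youth and warmth. Age adults about eight days at 17°C, then induce at 27.5°C for just the four odor days, treating controls alike. Check blind for beaded or broken axons, and image projection neuron responses to verify that output is still blocked.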